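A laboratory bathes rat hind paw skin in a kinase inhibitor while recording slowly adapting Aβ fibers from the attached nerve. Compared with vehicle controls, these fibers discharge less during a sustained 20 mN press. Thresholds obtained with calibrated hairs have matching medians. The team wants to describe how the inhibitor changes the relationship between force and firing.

Approximate firing above threshold as R = g(F − T), where g is gain, F is force and T is threshold. Lowering g reduces R, but raising T by ΔT also removes gΔT of firing. Attributing the loss to gain therefore requires a tight bound on ΔT.

Hairs bound it loosely. With neighbors of 6 and 14 mN, hypothetical thresholds of 8 and 12 mN both read as 14. Yet at 20 mN, firing drops from 12g to 8g. A third of the response disappears with gain and recorded threshold unchanged.

To locate T, force must vary continuously. Apply a feedback-controlled ramp to the most sensitive spot, initially 0 to 100 mN over 10 seconds, slower if firing starts immediately. Read force at the first spike, matching tip and rate across groups and counting silence as above maximum. Estimate ΔT with a confidence interval, then plot responses to several sustained steps against F − T. Different slopes suggest altered gain.

The practical advantage over hairs is supported only indirectly, so compare both within fibers.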